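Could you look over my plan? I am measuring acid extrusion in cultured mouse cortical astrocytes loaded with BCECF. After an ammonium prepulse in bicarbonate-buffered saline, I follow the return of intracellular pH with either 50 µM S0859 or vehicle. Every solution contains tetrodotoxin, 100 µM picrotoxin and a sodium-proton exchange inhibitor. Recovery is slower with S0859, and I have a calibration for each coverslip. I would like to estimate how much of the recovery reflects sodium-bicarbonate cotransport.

Compare the drug and vehicle recovery rates at the same intracellular pH, because acid extrusion depends strongly on how acidic the cell is. Convert your ratios to pH, choose a window that both groups pass through, and fit the slope there. The drug-sensitive fraction is 1 − rate_drug/rate_vehicle, provided buffering power is similar. For fluxes, multiply each slope by total buffering power. Summarise across independent cultures.

S0859 can mislead when a readout depends on GABA-A receptors, since at 50 µM it can abolish their responses within minutes while sparing glutamatergic currents. Your solutions all contain picrotoxin, so those receptors are already blocked in both groups. Their inhibition cannot account for the slower recovery, and you need no additional receptor recordings.

Go ahead with the usual analysis, and report the difference as S0859-sensitive acid extrusion, consistent with sodium-bicarbonate cotransport. The drug does not identify an isoform, so use knockdown or deletion if you later want to name one.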